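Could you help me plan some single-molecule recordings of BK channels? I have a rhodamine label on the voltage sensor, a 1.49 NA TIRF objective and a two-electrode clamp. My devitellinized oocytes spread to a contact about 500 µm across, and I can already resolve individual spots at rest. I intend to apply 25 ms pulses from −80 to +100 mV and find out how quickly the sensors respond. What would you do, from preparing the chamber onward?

Your priority is to keep a conducting layer under the oocyte, or the spots you see will not receive the pulse you command. The contact charges with τ ≈ ρCa²/(6h). With saline resistivity ρ = 0.8 Ω·m, specific capacitance C = 0.01 F/m² and your radius a = 250 µm, a gap h of 5 nm implies about 17 ms, which is most of your pulse. At 50 nm it is nearer 2 ms. These are rough estimates that folding increases, and your voltage monitor will not reveal the delay.

An antistick layer of BSA hardly widens that gap. Support the membrane on hydrated, high-molecular-weight polyethylenimine (PEI), which lets current underneath while keeping it within the approximately 100 nm excitation depth. Its positive charge is no reason to avoid it.

1. Clean the glass with piranha, pouring three parts 30% hydrogen peroxide slowly into seven parts concentrated sulfuric acid. Do this only with training, a fume hood and protective equipment, away from organics, and never close the container.
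2. Wash with plenty of water and store submerged. Immediately before coating, nitrogen-dry a coverslip and fit a cured silicone well.
3. Mix 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, at around pH 7.4.
4. Incubate the well for 30 minutes with about 8.6 mg/mL PEI (roughly 750 kDa) in this buffer.
5. Exchange with plain buffer many times, finishing with the well full.
6. Shrink the oocyte in hypertonic medium, remove the vitelline membrane and ease it onto the PEI.
7. Using di-8-ANEPPS-stained oocytes, measure underside charging on both PEI and bare coverslips. If it is not several times faster than your quickest transition, rework the coating or make the contact smaller.
8. Make sure you still resolve single spots and that their mean trace reproduces the macroscopic fluorescence.

Support for this approach in single-molecule work is limited to much longer pulses than yours, and the cushion's height and submillisecond performance are unknown. Back up your fast rates with cut-open voltage-clamp fluorimetry.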